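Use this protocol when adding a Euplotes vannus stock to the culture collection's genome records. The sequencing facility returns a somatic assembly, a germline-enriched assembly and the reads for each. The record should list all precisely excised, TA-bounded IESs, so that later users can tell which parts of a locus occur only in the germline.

1. Accept insertions explained by one TA-bounded deletion in any equivalent placement, and archive the others. Two closely spaced IESs align as one gap and usually fail, because a single cut also removes their retained spacer and one retained TA.
2. Locate internal pileups of germline read-alignment ends on the somatic assembly, without demanding TA. This gives an independent list. Retrieve or reassemble the germline sequence wherever a call is missing.
3. Always test these sites and the archived failures as pairs, or both members stay lost. Search each germline segment for the junction's two nearby TAs and their spacer, from one base up to the aligner's reliable resolution.
4. Record two IESs when both are TA-bounded, meet this stock's confident minimum size, sum to the net insertion, and restore the somatic sequence exactly on removal. Flag alternative solutions, since their boundaries are uncertain.
5. Inspect reads across the spacer and outer junctions, and amplify and sequence selected sites from a second extraction. AT-rich DNA produces accidental matches, and this procedure's error rate is unknown.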